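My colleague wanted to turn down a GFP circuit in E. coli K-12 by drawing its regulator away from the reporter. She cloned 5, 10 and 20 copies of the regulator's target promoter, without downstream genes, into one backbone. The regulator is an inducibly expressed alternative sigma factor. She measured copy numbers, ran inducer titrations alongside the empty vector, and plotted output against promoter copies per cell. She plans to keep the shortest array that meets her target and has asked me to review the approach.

Her approach is sound, and she should go ahead with the promoter arrays.

Promoter context deserves attention when the protein being sequestered is a repressor such as TetR. Its operator can be lifted out of the promoter, and bare, spaced operators tend to capture it more effectively. Equal counts in the two formats then cannot be treated as equal doses. Her regulator, however, is a sigma factor, which recognizes the promoter itself as part of RNA polymerase holoenzyme. Stripping away the promoter elements would remove the binding site. Since all her arrays repeat the same unit, counting copies is the right comparison.

She can finish in the ordinary way.

1. Keep the horizontal axis as sites per cell, which here is promoters per plasmid × plasmid copy number.

2. Keep the empty vector as the zero point, because the backbone alone can change fluorescence and growth.

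3. Fit each titration to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is the inducer level, αk the basal output, k the amplitude, K the half-maximal dose and n the steepness. Leave K unreported wherever the response is almost flat.

4. Plot basal output, amplitude, K and fold induction against site count as a single series. Read the size of the effect from these plots, since it depends on how much sigma factor her cells make.

5. Select the shortest array that brings output into the desired range with acceptable growth.

6. Passage that construct, preferably in a recA-deficient host, and check its length by restriction digest, since repeated promoters can be lost. Examine single-cell fluorescence to confirm that the mean represents the population.

She has no need for a promoter-free comparison series or for any correction to her site counts.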